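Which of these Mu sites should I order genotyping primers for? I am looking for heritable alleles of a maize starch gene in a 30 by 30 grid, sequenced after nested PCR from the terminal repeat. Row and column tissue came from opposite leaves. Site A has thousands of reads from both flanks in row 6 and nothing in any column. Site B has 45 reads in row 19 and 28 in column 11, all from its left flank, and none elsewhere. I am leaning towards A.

Most people would pick the site with plenty of reads and both sides of the target-site duplication. Here that points you the wrong way, and B is the better candidate.

Read number mostly reflects how well a particular junction amplifies and aligns. A junction with 0.89 times another's per-cycle efficiency yields about 1% as much after 40 cycles. Even the two ends of one insertion can differ that much, so a missing flank is common in deep libraries. What holds steady is the same junction's behavior in different pools. Site A amplifies well, so if it were throughout the plant, you should have seen it in a column. It is probably a somatic sector. Site B turned up independently in opposite leaves.

For the whole grid, shift reverse-read starts eight bases left to account for the nine-base duplication, add the ends together, and normalize by pool totals. Keep anything exceeding the background of unrelated pools in just one row and one column, however modest its count. Then test progeny of the plant at row 19, column 11 to establish that B is inherited.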